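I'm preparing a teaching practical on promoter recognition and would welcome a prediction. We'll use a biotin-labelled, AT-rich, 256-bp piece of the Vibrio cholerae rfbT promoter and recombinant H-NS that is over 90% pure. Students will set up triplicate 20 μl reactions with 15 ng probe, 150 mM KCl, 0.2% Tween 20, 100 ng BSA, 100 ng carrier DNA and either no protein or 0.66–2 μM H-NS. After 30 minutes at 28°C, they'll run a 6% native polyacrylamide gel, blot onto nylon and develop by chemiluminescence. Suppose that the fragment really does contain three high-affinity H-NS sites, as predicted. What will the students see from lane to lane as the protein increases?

Students should see one fast, free-probe band without protein. As H-NS increases, that band will fade and slower complexes will appear, with most or all of the probe probably shifted by 2 μM. Expect broad or smeared bands moving progressively upwards, rather than three tidy steps, because H-NS binds cooperatively and spreads along DNA from its preferred sites.

With the probe at roughly 4.5 nM, protein is in large excess, so could it simply stick to anything? Some nonspecific binding is likely at the highest concentration, but 150 mM KCl and nearly sevenfold excess carrier favour the AT-rich promoter. Given three strong sites, additional weak binding would only reinforce the expected shift.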